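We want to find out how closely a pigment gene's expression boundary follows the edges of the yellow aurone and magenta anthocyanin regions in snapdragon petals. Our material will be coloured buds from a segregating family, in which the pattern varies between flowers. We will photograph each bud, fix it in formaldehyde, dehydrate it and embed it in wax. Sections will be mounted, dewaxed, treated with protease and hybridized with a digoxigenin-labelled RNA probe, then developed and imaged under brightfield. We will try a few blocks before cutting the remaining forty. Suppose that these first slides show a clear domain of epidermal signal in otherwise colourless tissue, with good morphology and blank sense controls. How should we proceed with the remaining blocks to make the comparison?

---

Clear epidermal signal, intact morphology and blank sense controls would leave little reason to worry about degraded RNA, excess protease or nonspecific staining. Residual magenta could hardly be masquerading as signal either, since it would also show on the sense slides.

The colourless background matters more, because it means that the finished slides show only one of the boundaries we want to compare. The bud photographs will not fully supply the others. Petals are curved and folded over each other, tissue shrinks during embedding, and a thin section is hard to place on a surface view to within a few cells. Nor can a sibling stand in, since the pattern varies between flowers. We risk cutting forty good blocks and having only a rough comparison.

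So we need to consider when the colour disappears. Aurone and anthocyanin glycosides are soluble vacuolar pigments and can leach during fixation and dehydration. However, formaldehyde-fixed tissue may retain some, and molten wax is a poor solvent for such polar molecules. Once a section is dewaxed, its opened cells face alcohols, protease and hours of warm hybridization and washing, which should remove whatever remains. A colourless final slide therefore does not tell us that the tissue was colourless in wax. Any pigment surviving to that stage would mark the very cells that we later score for RNA, and their outlines would let us align the two images despite shrinkage.

We should photograph each mounted section while it is still in wax, recording its yellow and magenta edges, then hybridize it and overlay the two images of that same section. Pigment survival is the uncertain part, so before cutting the forty we should check spare sections from the trial blocks against their bud photographs. If either colour has gone or spread, we should hold the blocks and establish the fine comparison on fresh buds, photographing a cut face before fixation and sectioning from that face.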